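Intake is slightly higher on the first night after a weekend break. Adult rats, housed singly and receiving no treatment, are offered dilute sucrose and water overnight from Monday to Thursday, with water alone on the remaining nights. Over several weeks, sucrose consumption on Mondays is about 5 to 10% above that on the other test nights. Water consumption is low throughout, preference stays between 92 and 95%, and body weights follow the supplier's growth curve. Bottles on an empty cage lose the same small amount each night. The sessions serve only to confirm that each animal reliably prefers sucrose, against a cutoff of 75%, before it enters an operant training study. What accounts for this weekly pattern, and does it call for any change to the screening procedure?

This is most likely the sucrose deprivation effect, a small, normal rebound in intake after a few days without access. Monday follows three nights of water alone, whereas the other sessions follow a night of sucrose. Steady empty-cage losses, low water intake and normal growth give no reason to suspect leakage or ill health.

No change is needed. Preference of 92 to 95% is far above the 75% cutoff on every night, so the pattern cannot alter which rats qualify, and those that have passed consistently can move on to training.

If sucrose is the operant reinforcer, responding may also run a little higher after weekends, so schedule critical tests midweek or balance them across weekdays.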